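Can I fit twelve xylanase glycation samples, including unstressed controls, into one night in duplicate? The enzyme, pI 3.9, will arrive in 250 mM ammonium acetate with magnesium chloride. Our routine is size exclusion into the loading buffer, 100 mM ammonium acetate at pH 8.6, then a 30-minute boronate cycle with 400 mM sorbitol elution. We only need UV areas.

Loss of activity at alkaline pH is the obvious concern, but you aren't measuring activity. What catches my eye is the concentrated salt accompanying every sample, because bulk ingredients can interfere through interactions too weak to matter otherwise. Molar ascorbate, for example, can dissolve the dye particles it should be feeding with electrons, probably by replacing their counterions.

On a boronate column, high salt and magnesium can make unglycated xylanase bind, inflating the result. To do so they must be present during loading, and your size-exclusion step leaves them behind. The enzyme will meet the column in 100 mM ammonium acetate alone, which suits it.

You need no additional runs, then. Queue the 24 injections, allow twelve hours plus your usual blanks, and report bound area over total area with the unstressed values alongside.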